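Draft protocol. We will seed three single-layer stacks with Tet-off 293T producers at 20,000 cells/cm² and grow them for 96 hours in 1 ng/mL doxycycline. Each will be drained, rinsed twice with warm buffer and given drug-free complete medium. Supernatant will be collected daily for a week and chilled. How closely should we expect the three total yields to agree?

Comments. The draft sends extra liquid across a weakly anchored layer, then assumes that it remains whole. Adhesion sufficient for preparation can fail once a new liquid arrives. Thin carbon coatings, for instance, can be displaced by ionic liquids deposited on them, so that droplets supposedly on carbon really sit on the support.

Here the vulnerable coating is the cell sheet. Expect lower and more scattered totals than without rinsing, probably because each rinse loosens cells by a different amount. That scatter could be misread as unstable expression. The size of any loss is uncertain and may depend on the line.

Medium exchange alone induces cells kept in so little doxycycline, so revise as follows.

1. Drain gently, and delete both rinses.
2. Immediately and slowly add warm, drug-free complete medium at 0.16–0.24 mL/cm².
3. Discard and refeed at 24 hours.
4. Harvest and refeed daily from 48 hours, measuring product and detached cells each time.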